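Seeing blistered membranes on BeHAPe cells, a human line used for electrical recording, you might blame a bad culture. In fact, fresh medium and pipetting bring the blisters on, probably because an unintended mutation makes the line fragile.

Likewise, a weak signal between a protein and ribosomes may not mean a weak association. Harsh treatment with ribosome-stalling drugs can reduce it, probably by making cells stop initiating translation. Each observation carries the mark of its preparation.

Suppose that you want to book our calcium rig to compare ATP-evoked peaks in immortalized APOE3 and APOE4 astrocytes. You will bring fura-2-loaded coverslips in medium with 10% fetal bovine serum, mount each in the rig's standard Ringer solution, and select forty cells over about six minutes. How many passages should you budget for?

Before counting replicates, notice that every sample changes environment just before measurement. Cells react to such changes reproducibly, so replication only makes the distorted answer more precise. Ringer acts here as fresh medium or the stalling drug does above. APOE3 will read high, and any number of passages will suggest equal peaks.

In these lines specifically, 2-5 minutes without serum raises APOE3 peaks to APOE4 levels, abolishing a roughly 2.5-fold difference, probably because lipoproteins are lost. Gentler or quicker handling won't protect you. Bring Krebs-HEPES with 10% serum, from one lot, for washes, perfusion and ATP. Then budget for at least three passages, with both genotypes recorded in serum and, as a separate condition, after five minutes without it. Test the genotype-by-medium interaction, and never pool the baths.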